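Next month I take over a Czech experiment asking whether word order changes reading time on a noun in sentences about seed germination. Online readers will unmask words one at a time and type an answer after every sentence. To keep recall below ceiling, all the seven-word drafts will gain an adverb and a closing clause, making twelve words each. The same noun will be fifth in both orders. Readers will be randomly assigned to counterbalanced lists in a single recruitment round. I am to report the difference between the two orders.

I should compare the two orders directly within the twelve-word set, because that contrast answers the whole question.

The added words deserve a moment's thought. In online Czech reading with masked words and typed answers, people given lengthened sentences spend about a quarter less time on the unchanged words than people given short ones, and they recall less. That spoils an analysis when a short-sentence group supplies the baseline for a longer condition. Here the seven-word drafts supply no data. Both orders have twelve words, the noun is fifth in each, and the same readers see both during one round. Whether the gap comes from length, cohort or setup, none of those differs between my conditions. I need neither a length correction nor a pilot for one.

My steps are these:

1. I'll give both versions of each item the same adverb and closing clause, as planned.
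2. I'll build two lists so that each reader meets every item once, half in each order. Trial counts, fillers and question types will be the same across lists.
3. I'll assign readers to lists at random and shuffle the trials for each person.
4. I'll set exclusion rules in advance, apply them equally to both orders, and extract times on the fifth word.
5. I'll code the usual order as −0.5 and the alternative as +0.5, standardize trial number, and fit log(time) ~ order * trial + (1 | participant) + (1 | item), adding random slopes that the data support.
6. I'll turn the order coefficient b into a percentage with 100 × (exp(b) − 1), and transform its confidence limits likewise.

The report will describe the effect of word order in these twelve-word sentences. Lengthening everything is a workable way to make recall harder, so I'll build the lists and launch on schedule.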